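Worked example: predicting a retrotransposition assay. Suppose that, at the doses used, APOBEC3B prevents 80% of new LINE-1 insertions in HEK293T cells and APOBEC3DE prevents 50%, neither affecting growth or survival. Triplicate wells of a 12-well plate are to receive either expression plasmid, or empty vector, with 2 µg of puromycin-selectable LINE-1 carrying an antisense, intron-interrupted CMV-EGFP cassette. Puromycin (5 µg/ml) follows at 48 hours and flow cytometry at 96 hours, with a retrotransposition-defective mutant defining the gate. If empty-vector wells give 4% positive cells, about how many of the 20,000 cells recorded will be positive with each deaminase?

A cell turns green only after the LINE-1 transcript has been spliced, reverse transcribed and integrated, restoring an intact EGFP gene. With empty vector, 4% of 20,000 gives 800 positive cells.

Might the deaminases also lower the count by suppressing EGFP or its promoter directly? They would have to push cells with completed insertions below the gate. These enzymes act on single-stranded DNA, such as that exposed during insertion, whereas an integrated cassette is double-stranded and a poor substrate. CMV-driven EGFP is also usually well above background, so modest dimming would change few calls. There is no good reason to add a separate loss for this.

Growth and survival are unaffected, and all wells undergo the same selection, so at this low frequency the positive fraction should scale with insertions. APOBEC3B leaves 20% of them, giving 0.8% positive cells, and APOBEC3DE leaves 50%, giving 2%. Counting noise will be roughly 13 and 20 cells, respectively, far smaller than the gap.

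We therefore expect about 160 positive cells with APOBEC3B and 400 with APOBEC3DE.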